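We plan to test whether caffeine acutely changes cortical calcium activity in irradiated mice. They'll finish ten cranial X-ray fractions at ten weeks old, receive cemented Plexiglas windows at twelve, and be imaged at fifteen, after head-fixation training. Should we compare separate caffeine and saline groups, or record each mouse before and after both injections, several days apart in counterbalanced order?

Restraint stress is the usual worry, but your training addresses that.

Pairing radiation with an implant makes me ask whether a treatment could alter the readout itself and so feign a biological change. Concentrated peroxide, for example, dims luminescent DNA damage sensors despite the damage, possibly through oxidation. X-rays can likewise mislead by degrading an installed window between recordings, which is why radiation effects call for later implantation and a separate unirradiated cohort.

For that to happen, though, the window must be there during exposure. Yours go on two weeks after the final fraction and receive no dose.

Take your second option, since pairing removes stable differences between mice and their windows. Record before and after each injection, and compare each animal's caffeine change with its saline change.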